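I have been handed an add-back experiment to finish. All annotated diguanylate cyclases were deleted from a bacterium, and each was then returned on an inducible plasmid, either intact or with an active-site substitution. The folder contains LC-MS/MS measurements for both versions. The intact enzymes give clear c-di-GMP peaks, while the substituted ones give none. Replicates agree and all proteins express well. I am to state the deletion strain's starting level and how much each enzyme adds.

I cannot get either number yet, because nobody measured the deletion strain with empty vector. Dead cyclase can push an otherwise near-wild-type pool below detection, perhaps by interfering with remaining enzymes or stimulating degradation. Good expression and tight replicates exclude neither, and nor would the absence of a phosphodiesterase domain. Support comes from one strain and other labs' findings are mixed, so I must test ours. For now, the enzymes produce c-di-GMP and the baseline is undetermined.

1. I will grow wild type with empty vector beside the deletion strain carrying empty vector (E), active enzyme (A) or dead enzyme (D), matching inducer, antibiotics and growth phase. Any phenotype gets the same controls.

2. I will use E as the baseline, which is the decision everything else rests on. A − E is the net effect of expression, and D − E is the dead protein's own effect. A − D tests dependence on catalysis but can exaggerate the rise.

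3. I will record nondetects as below the detection limit, L. If only D is undetectable, the reduction is at least E/L-fold, which could be modest. If E is undetectable too, I will report no detectable accumulation under these conditions and state L.

4. If a pool remains, I will inspect cyclase pseudogenes for complete catalytic domains beyond the stop or frameshift, and for nearby alternative start codons. Restart or readthrough could produce working enzyme.

5. I will express each candidate through to its intact ortholog's stop codon, tagging both ends to reveal fragments. I will compare its c-di-GMP with empty vector and a version lacking the catalytic domain.

6. Since overexpression shows only capability, I will delete positive candidates from the deletion strain and compare each with its immediate parent. Some pool may still remain.

Finally, I will check with a riboswitch reporter across times and conditions, because a nondetect in one setting may not carry over.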